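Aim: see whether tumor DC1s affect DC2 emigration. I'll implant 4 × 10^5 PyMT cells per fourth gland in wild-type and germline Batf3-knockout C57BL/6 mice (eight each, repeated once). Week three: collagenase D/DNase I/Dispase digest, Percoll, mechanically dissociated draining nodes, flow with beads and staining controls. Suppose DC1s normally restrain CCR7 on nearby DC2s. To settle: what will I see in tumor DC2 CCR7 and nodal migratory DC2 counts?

The step I'd look at hardest is the digest, because Dispase clips exposed surface proteins as well as matrix, and CCR7 staining could suffer. Both genotypes get the same treatment, so partial loss would lower both signals while preserving their order. It would have to push staining close to background to hide your effect. That is possible with a long, harsh digest, but is less likely than some dimming. Beads won't reveal it, so put a node suspension through the tumor protocol once, with and without Dispase, and compare CCR7 and your gating markers. DNase should do little to these epitopes, and warm handling is too brief for much new CCR7 expression.

Recovery is the next concern. Percoll loses some DCs, and mechanical dissociation leaves many attached to nodal stroma. Counting beads measure only what reaches the tube, so your counts will be underestimates. To change the comparison, however, recovery would have to differ substantially between genotypes, and there is little reason to expect that. The nodes also never see Dispase, which makes them an independent check on the tumor staining.

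Finally, lifelong Batf3 loss could alter the DC2 compartment itself, including by diverting would-be DC1s into a DC2-like gate. DC2 development is largely Batf3-independent, though, and diverted cells would need to be numerous or unusually CCR7-rich to account for a clear shift. This limits how firmly you can claim a local interaction, but is unlikely to reverse the result. A node draining no tumor would show any baseline difference.

Under your supposition, expect a larger CCR7-positive fraction among knockout tumor DC2s, probably with higher staining intensity, and more migratory DC2s per draining node. The tumor difference may be modest because CCR7-high cells leave. Confirm DC1 loss, and report absolute nodal counts alongside tumor weight, since removing DC1s raises DC2 percentages automatically and knockout tumors may grow larger.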